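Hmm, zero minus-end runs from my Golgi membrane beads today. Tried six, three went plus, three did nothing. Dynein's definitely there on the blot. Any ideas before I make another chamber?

Six beads is too few to say anything is wrong. Only three moved, and even with equal odds of each direction, all three would go plus one time in eight. I would make the next chamber the same way and aim for 15 to 20 moving beads across several microtubules. If the current one is still fresh, keep going in that. The plus runs suggest that your ATP and tracks are fine.

Your plus-moving beads may carry active dynein too. Only motors facing the microtubule can pull, so even on a membrane, repeated runs from one placement count as one trial. Lift each bead clear, shutter the trap briefly so it tumbles, then retrap it and retest on the same microtubule a few times. A switch to minus shows that it carries both motors.

If you still see no minus runs, the likeliest cause is dynein that is present but inactive. A blot cannot show activity, and mammalian dynein needs dynactin and an adaptor for good single-motor runs. Use fresh membranes, avoid salt washes and refreezing, and try incubating the beads with cytosol for 10 to 15 minutes to restore lost partners. Include bare beads with cytosol, since soluble motors can stick to them directly.

The next possibility is that the trap hides the events. Lone dynein may pull only about 1 pN, which is just 20 nm at 0.05 pN/nm. Drop to 0.01 to 0.02 pN/nm, give each bead a full minute, and shutter the trap once it binds. Look at the traces from your three idle beads now, because small excursions or a drop in Brownian noise would reveal binding.

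Kinesin could also be winning, or your buffer could be weakening dynein's grip. If you use BRB80, try about 30 mM PIPES or HEPES with 1 mM MgATP. Minus runs that appear only after adding a function-blocking kinesin antibody would point to competition. If beads arrest instead, try pulling them off with the trap, since kinesin locked to the microtubule can mask dynein. Check that you trust the polarity marks too, especially if all three runs were on one microtubule.

The quickest way to separate a prep problem from an assay problem is a known active dynein sample in the same buffer, if you have one. If that moves and your beads do not, blot for dynactin p150 and make a gentler membrane prep.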